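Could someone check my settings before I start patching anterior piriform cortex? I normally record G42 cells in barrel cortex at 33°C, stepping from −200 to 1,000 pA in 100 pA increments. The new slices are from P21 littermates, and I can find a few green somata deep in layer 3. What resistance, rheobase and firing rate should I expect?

Plan for a different kind of neuron. When a line labels only a few deep cells, they need not be a smaller sample of your familiar population, and these ones are not fast-spiking.

Expect roughly 450 MΩ, a 70 pA rheobase, 1.0 ms half-widths and a maximum near 70 Hz. Interspike intervals lengthen about fourfold through a train. Your first positive step could already exceed threshold, so extending your usual range will not help.

Choose increments by dividing the voltage change you want by resistance. Here 10 pA produces about 4.5 mV, which makes 5–10 pA suitable for passive properties and 10 pA suitable around threshold. Sampling at 20 kHz is enough.

Those estimates are thinly supported, especially rheobase, so include controls at a faster sampling rate. Neocortical green cells in the same slice should still fire fast. Piriform PV-Cre cells should be nearer 75 MΩ, 0.4 ms and 190 Hz, and they are the better choice for studying parvalbumin cells generally. Stain before calling your green cells PV-positive.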